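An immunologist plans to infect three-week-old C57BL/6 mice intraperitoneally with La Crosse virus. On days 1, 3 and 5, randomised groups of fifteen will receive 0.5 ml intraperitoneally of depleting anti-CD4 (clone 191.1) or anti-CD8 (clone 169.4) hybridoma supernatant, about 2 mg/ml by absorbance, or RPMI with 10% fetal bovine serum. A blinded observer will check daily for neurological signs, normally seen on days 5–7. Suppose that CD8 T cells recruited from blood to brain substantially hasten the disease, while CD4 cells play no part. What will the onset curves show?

My first question is whether antibody given into the abdomen can remove cells that act in the brain, since IgG crosses an intact blood–brain barrier poorly. But these T cells are recruited from blood, so the antibody can catch them there and in lymphoid tissue. Dosing starts on day 1, before virus-specific cells have expanded, and continues into the onset window. To mask their role, a substantial population would have to enter the brain ahead of depletion, which is unlikely with that timing.

Next I wonder what the 2 mg/ml represents. Absorbance of unpurified supernatant mostly measures serum protein, so I would not read this as 1 mg of antibody per injection. Typical supernatants hold roughly tens of micrograms per ml, giving perhaps 5–25 µg per dose. Still, a weanling weighs only about 8–10 g, so that is roughly 0.5–3 mg/kg, given three times, of a potent depleting antibody. I would expect substantial depletion unless the batch is unusually weak, and flow cytometry of blood or spleen with a non-competing antibody would confirm it.

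Finally, fresh medium lacks the rat immunoglobulin and hybridoma products in the supernatants, so their effects don't cancel against that control. They would have to shift disease by a day or more to mislead, which seems unlikely, and the anti-CD4 group provides the closer comparison because it receives similar material and also undergoes T cell depletion.

I expect the anti-CD4 and medium curves to overlap, with signs appearing mostly on days 5–7, and the anti-CD8 curve to shift clearly later. The CD8-depleted mice may well still become ill, because the virus itself damages neurons, so delayed onset is the prediction, with no guarantee that fewer mice are ultimately affected.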